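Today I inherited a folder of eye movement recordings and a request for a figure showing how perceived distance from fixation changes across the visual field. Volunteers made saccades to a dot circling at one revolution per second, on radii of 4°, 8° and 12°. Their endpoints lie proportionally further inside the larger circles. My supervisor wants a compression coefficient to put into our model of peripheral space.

A quick fit would label saccadic undershoot as perceptual compression. At one revolution rate, larger orbits mean higher linear speeds, v = 2πRf, and amplitude divided by radius falls roughly as 0.39 + 0.56 exp(−0.010v). That alone predicts outer landings about a third short, so I cannot supply the coefficient from these recordings. I will collect new trials below about 20°/s, for gain of roughly 0.85 or better, using f_max = 20/(2πR). Because this scaling is tentative, I will check it against stationary targets and several speeds per radius. Remaining undershoot still won't establish compression.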